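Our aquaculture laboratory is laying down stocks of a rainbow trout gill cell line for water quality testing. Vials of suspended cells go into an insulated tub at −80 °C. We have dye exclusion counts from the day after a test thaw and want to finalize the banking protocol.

Insulation and thermal mass set how quickly vials cool, so equally rated tubs can differ severalfold. Faster cooling gives water less time to leave cells before freezing. Dye exclusion detects only broken membranes, so it can miss injury that kills later.

Hence, measure cooling directly. Record a dummy vial's temperature in the loaded tub about four times, adjusting insulation until −10 to −40 °C takes around half an hour, if your line calls for 1 °C/min. Trout cells may show damage on a different schedule, so track growth, death and function against unfrozen cultures for at least four days.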